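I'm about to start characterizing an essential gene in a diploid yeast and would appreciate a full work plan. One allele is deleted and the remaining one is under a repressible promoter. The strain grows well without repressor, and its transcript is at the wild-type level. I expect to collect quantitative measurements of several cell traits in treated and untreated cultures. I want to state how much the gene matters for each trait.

The most important addition is a direct comparison of untreated cells with wild type for every trait. A strain like yours can already be a partial loss-of-function mutant, in which case treated versus untreated captures only part of the gene's role. With Tet-off ARF2 in Candida albicans, growth and transcript are normal, yet untreated cells are over twice the usual volume and form hyphae poorly. How widely this applies beyond that gene is unknown, so the plan tests your case.

1. **Recover the wild-type parent.** It defines normal for every measurement.

2. **Construct an add-back.** Integrate the gene with its own promoter and terminator into the conditional strain. In C. albicans, 1 kb of each flank works.

3. **Set the dose.** Look for a repressor concentration that lowers the transcript while leaving growth largely intact, and measure both in your strain.

4. **Run six conditions together.** Measure every trait in the parent, conditional strain and add-back, each with and without repressor. The treated parent shows what the compound itself does.

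5. **Stress the untreated cells.** Growth at 42°C, Congo red and calcofluor white each uncover defects in the ARF2 strain that routine plates miss. Include your parent to see whether those conditions are informative in your species. Clean stress plates do not excuse you from step 4.

6. **Read the baselines first, trait by trait.** Some may be unaffected, as actin polarization is in the ARF2 strain. Wherever untreated cells closely match the parent, use them as the control.

7. **Investigate differences that are not rescued.** Check the strain and constructs before assigning these to the gene.

8. **Count differences that are rescued.** For those traits, include the baseline defect in the gene's role, and present both untreated and repressed measurements against wild type.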